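When you fit a bacterial gene's protein expression against growth rate, the slope depends heavily on the dataset. In steady-state data from wild-type E. coli and B. subtilis, expect roughly a third to a half of genes to lack a consistent sign across datasets. That share includes slopes near zero and grows as you compare more datasets. Genome-wide trends vary too: slopes decline significantly from replication origin to terminus in some datasets and not in others. One good dataset therefore cannot be counted on to give a gene's general growth dependence.

The cause is unsettled. Measurement error is one possibility, but slopes may instead really differ between growth environments. Either way, compare independent datasets before drawing a conclusion.

Use many conditions. In both species, pooling more conditions strengthens the association between slope and chromosomal position, although no sufficient number is established. The following is a workable way to compare and combine datasets.

1. Collect wild-type, steady-state proteomics or ribosome profiling datasets, each spanning at least a twofold range of growth rates. Map them to one reference genome and convert to copy fractions.

2. Within each dataset, keep genes detected in at least half the conditions. Add a pseudocount near the smallest detected fraction; 10⁻⁸ works.

3. Regress ln(fraction) on growth rate separately in each dataset. Keep the slope k and its standard error SE. Refit with zeros treated as missing to see whether they drive the slopes.

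4. Report sign agreement, the spread of slopes, and each dataset's own rank and linear trends.

5. For genes present in most datasets, such as three of five, calculate the consensus slope as Σ(k/SE²)/Σ(1/SE²). Check that small datasets with accidentally tiny errors do not dominate.

6. Draw 100 random subsets of the pooled conditions at each of several sizes, omitting datasets left with fewer than three. Rebuild the consensus and refit your association using z-scored slopes. If it is still strengthening at full size, it has not settled. This does not distinguish noise from real environmental differences.

Combining does not guarantee a clear trend: expect a weak decline toward the terminus in E. coli, but don't count on one in B. subtilis. It isn't established that consensus slopes predict a new dataset, or that the disagreement extends to mRNA or other species, so compare datasets there too.

If your datasets agree, your conclusion does not hinge on which you use. If they disagree, report each, and treat a result found in only one as unconfirmed, even for its own conditions. Present any consensus as a weighted average of those datasets.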